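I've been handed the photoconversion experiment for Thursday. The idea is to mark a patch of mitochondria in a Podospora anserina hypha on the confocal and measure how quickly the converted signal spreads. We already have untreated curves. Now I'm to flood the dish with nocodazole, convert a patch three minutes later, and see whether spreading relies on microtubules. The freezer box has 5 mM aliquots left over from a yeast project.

With only three minutes, I should expect to need around 350 µM. Podospora bundles can tolerate 175 µM, so unchanged spreading at the yeast 50 µM would tell me nothing. Those aliquots would mean 7% DMSO; I'll make 33 mM stock instead, giving about 1.1%, and match the controls. That dose has slim support and other groups' results vary, so I'll check it first. I'll flood dishes of tubulin-GFP hyphae with roughly twofold steps from 30 to 350 µM, watch for crystals, and take the lowest that clears bundles in time.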